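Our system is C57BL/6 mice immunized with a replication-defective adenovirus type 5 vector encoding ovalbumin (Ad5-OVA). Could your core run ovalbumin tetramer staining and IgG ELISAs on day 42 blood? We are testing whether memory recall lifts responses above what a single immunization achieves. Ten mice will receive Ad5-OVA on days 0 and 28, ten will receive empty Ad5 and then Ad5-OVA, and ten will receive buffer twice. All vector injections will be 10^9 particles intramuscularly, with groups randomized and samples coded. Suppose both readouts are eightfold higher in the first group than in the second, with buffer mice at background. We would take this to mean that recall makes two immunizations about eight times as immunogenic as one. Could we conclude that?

The claim requires the second group to represent an ordinary single immunization. Both vector groups receive the same total particle dose and are bled 14 days after their last injection. Randomization and coding address allocation and scoring bias, while the buffer group establishes background. What remains is whether the day 28 injection delivers the antigen that it would in a naive mouse.

Ad5-OVA carries a gene, so the particles must enter cells and express ovalbumin before either tetramer-positive T cells or anti-ovalbumin IgG can arise. Empty Ad5 lacks that gene but has the same capsid. An intramuscular dose of 10^9 particles is expected to induce neutralizing antibodies and vector-specific T cells by day 28. Incoming Ad5-OVA can then be neutralized before entry, and transduced cells can be cleared early. Being replication-defective prevents neither process. Published results are mixed, however, with prior Ad5 usually lowering responses to the encoded antigen but occasionally raising antibodies.

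The second group therefore attempts its first response to ovalbumin against existing vector immunity. The first group also faces that immunity on day 28, but the effects do not cancel, because its ovalbumin priming took place unhindered on day 0.

This could account for the whole difference. If an ordinary single dose gave 80 units, prior empty vector reduced that to 10, and the first group simply stayed at 80 after an ineffective boost, the ratio would be eight with no recall at all. Agreement between the two assays does not exclude this, since both depend on ovalbumin expression.

Timing matters as well. The first group has had 42 days to respond to ovalbumin and the second only 14. IgG can keep rising over that interval, and adenovirus-induced CD8 responses often persist. Showing that the second dose adds anything therefore requires mice primed on the same day and left unboosted.

The eightfold result would thus not establish that recall makes two immunizations eight times as immunogenic as one. The study should include a concurrent group given Ad5-OVA on day 0 and buffer on day 28, with both assays run on day 42. The ratio of the two-dose group to that group measures what the second immunization adds.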